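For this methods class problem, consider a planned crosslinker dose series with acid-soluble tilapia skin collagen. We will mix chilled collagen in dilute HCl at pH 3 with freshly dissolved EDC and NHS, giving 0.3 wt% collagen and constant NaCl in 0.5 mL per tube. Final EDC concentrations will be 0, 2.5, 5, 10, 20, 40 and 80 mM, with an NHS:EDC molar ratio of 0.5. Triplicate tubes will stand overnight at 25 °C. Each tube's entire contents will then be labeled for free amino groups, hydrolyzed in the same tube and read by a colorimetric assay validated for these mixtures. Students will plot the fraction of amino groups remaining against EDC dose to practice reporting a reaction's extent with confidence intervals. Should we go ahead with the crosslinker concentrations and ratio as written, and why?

We should first see whether the doses bracket the available groups. Our collagen is about 3 g/L. At roughly 0.3 mmol of amino groups and 0.8 mmol of carboxyls per gram, we have 3 × 0.3 = 0.9 mM amines and 3 × 0.8 = 2.4 mM carboxyls. EDC therefore runs from 2.5/2.4, about one equivalent per carboxyl, to 80/2.4, about 33. Since much of it will hydrolyze, we are unlikely to saturate at the lowest dose.

Could the acidity leave us with a flat line instead? Coupling is slow at pH 3, where amines are protonated and EDC is short-lived. But that is only our starting pH, with about 1 mM free acid and no added buffer, and the reagents can shift it upward. With a large excess and a whole night, we can reasonably expect measurable coupling, although the curve will describe this recipe rather than a fixed pH.

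Is half as much NHS as EDC too little? NHS is released again when its ester reacts or hydrolyzes, so we don't need one for one. Might fish collagen unfold? Tilapia is a warm-water species whose collagen melts above about 30 °C even in acid, so 25 °C leaves us some margin.

We might also gel the higher doses, which would matter if we had to pipette aliquots. Here we label and hydrolyze everything in its own tube, and validation in these mixtures covers label access and reagent interference. The zero dose supplies our denominator, and separate triplicate tubes supply real replication for confidence intervals. Even a plateau would serve the exercise.

So yes, we should go ahead with the concentrations and ratio as written. We can be fairly confident that the fraction of amino groups remaining will fall with dose, perhaps leveling off, though we are less sure how far it will fall.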